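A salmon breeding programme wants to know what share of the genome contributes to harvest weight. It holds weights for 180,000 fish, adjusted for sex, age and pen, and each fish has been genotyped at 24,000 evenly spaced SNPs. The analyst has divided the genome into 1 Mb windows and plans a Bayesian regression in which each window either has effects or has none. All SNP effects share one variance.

Suppose each of W windows carries effects independently with probability P. Having w included windows contributes P^w × (1 − P)^(W − w), so a uniform prior gives the update Beta(1 + w, 1 + W − w).

When SNPs vastly outnumber records, windows can enter by fitting noise, inflating w. P then needs estimating on a thinned panel and fixing. Here, however, there are more than seven fish per SNP. Keep every marker, draw P at each iteration, and report its posterior mean and interval after ordinary convergence checks.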